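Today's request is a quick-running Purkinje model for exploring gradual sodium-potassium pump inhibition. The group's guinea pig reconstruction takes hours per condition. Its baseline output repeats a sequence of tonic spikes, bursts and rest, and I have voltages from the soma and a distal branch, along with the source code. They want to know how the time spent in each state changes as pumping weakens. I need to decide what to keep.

These traces come from two generators set apart by cable. The soma fires tonically while potassium current keeps the excitable dendrite in check, and bursts begin once dendritic calcium spikes escape. Simply condensing the tree shortens that cable and could erase my baseline tonic period, which I might then blame on the pump. The casualty depends on the cell, since pyramidal models can lose bursts instead.

I will therefore join the soma to three condensed cylinders through a slender link with full dendritic excitability, trying 3 µm diameter and 400 µm length first. A bigger dendritic load would not supply that separation. Whenever I resize the link, I will refresh the full-to-reduced dendritic area ratio that multiplies capacitance, calcium shell depth, and channel, pump and exchanger densities. The potassium accumulation coefficient starts divided by that ratio.

Keeping our axial resistivity, I will fit length to the entire baseline sequence, extending it for premature bursts and scanning both ways for missing ones. The approach is only qualitatively supported, so I must confirm state durations against the reconstruction at several inhibition levels.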